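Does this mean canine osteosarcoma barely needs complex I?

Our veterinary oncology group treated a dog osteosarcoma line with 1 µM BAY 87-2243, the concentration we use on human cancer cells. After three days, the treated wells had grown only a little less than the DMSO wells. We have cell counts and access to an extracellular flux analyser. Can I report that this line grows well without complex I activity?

Best answer: First find out whether complex I was blocked. A dose sufficient for human cells can be roughly twentyfold too low in another model, and partial inhibition can still slow growth. The evidence covers few lines and does not separate species from tumour type, so the canine dose has to be measured.

Run a dilution series extending to at least 20 µM, checking solubility and matching DMSO. Record basal oxygen consumption, then add inhibitor, oligomycin, separately optimised FCCP, and rotenone with antimycin A. Subtract the final rate from each FCCP rate and divide treated by vehicle. Take the lowest concentration that brings this ratio near zero. Basal respiration is a poor guide because it can vanish while uncoupled capacity remains.

Next, give that dose to parental cells and an isogenic NDUFS3 knockout for 72 hours with pyruvate and uridine. If the knockout slows relative to its own vehicle control, the drug is acting elsewhere too. If it is spared, even a high dose is defensible, and you can interpret the parental response.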